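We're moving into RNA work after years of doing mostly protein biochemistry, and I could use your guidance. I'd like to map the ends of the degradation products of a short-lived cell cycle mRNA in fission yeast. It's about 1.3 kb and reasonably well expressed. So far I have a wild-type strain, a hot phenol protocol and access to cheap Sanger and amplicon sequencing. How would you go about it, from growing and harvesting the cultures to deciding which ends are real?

I'd use adapter-ligation RACE for both ends and sequence the amplicons, keeping Sanger for checking products.

Grow three 50 ml cultures in YES at 30°C to an OD600 of about 0.5. Filter quickly and freeze in liquid nitrogen, since decay continues during washes. Extract with hot phenol, treat with DNase and check the rRNA. Keep your reagents away from miniprep RNase A.

For 5′ ends, ligate an RNA adapter to 5 µg of total RNA with T4 RNA ligase 1. This captures the monophosphates left by decapping or 5′ decay. For 3′ ends, use a preadenylated adapter and truncated ligase 2. Reverse transcribe with a gene-specific or adapter primer, respectively, then amplify with primers spaced about every 300 nt. Put UMIs in the adapters to count molecules, and skip poly(A) selection. Keep untemplated tails during analysis, because uridylation is a common decay mark in pombe.

Believe ends that recur across cultures with several independent UMIs. Spike a distinguishable in vitro transcript of your gene into the extraction to reveal handling breaks, and include a no-ligase control. The strongest evidence is a change in decay mutants, so request exo2 (Xrn1), ski2 and dis3L2 deletions now.

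If signal is weak, synchronize cells and harvest as the transcript falls. Use circularization RACE if you need both ends of the same molecule.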